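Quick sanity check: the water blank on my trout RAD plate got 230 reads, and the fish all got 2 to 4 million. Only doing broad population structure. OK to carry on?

Yes, carry on. The blank has about 0.01% of the reads of a typical fish, which is a very clean result. A few hundred reads are expected from barcode errors, index hopping or trace carryover, and that level won't affect broad population structure. It wouldn't worry me even if they all aligned to trout.

Record the count for your methods and drop the blank before building the catalog or calling SNPs, so it doesn't count towards missing data. From there, the usual steps are enough:

1. Align to the reference for your species or its closest relative, keeping reads with mapping quality of at least 20 to 30. Remove PCR duplicates if you have paired reads from sheared RAD, but skip that for ddRAD without molecular tags.

2. Keep loci genotyped in about 80% of fish, with a minor allele count of at least 3, and then drop any fish missing more than about 30% of genotypes.

3. Filter collapsed paralogs, which matter in trout because of the salmonid genome duplication. HDplot works well, or you can remove loci with unusually high depth or observed heterozygosity above about 0.6.

4. Check relatedness and thin large sibling groups, especially if you sampled juveniles from short stretches of stream, because families can look like separate populations.

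5. Keep one SNP per locus or prune for linkage, then run a PCA followed by ADMIXTURE and pairwise FST.

When you plot the PCA, colour it by read count as well as sampling site, as a quick confirmation that the clusters aren't following coverage.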